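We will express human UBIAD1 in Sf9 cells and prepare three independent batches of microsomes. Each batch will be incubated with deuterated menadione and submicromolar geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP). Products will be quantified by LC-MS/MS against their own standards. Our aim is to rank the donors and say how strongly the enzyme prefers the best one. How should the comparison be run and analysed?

The natural first attempt is to put all three donors in one magnesium-supplemented buffer and divide the yields. Here that would tilt the ranking toward the shorter donors. In such microsomes, added MgCl₂ up to 30 mM stimulates the GPP and FPP reactions while suppressing menaquinone-4 formation from 100 nM GGPP. Replicate batches would simply repeat the tilt, so we will choose magnesium donor by donor.

**Baseline.** The GGPP reaction will start with no added MgCl₂. It will contain 5 µg protein, 1 mM DTT, 100 nM deuterated menadione and 100 nM GGPP in 1 mL of 100 mM Tris-HCl, pH 8.5, and run for three hours at 37 °C.

**Primary measurement.** Each donor will be assayed at 0, 0.1, 1, 10 and 30 mM added MgCl₂, with curves plotted separately for each batch. Our own curves will govern the choice, because laboratories differ in what they find. In particular, purified enzyme from yeast, supplied with 10 µM GGPP, is stimulated by magnesium and works best at pH 7.0. We will therefore also compare pH 7.0 with 8.5.

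**Salt control.** Wherever activity changes, we will substitute NaCl at matched ionic strength, using 30 mM NaCl for 10 mM MgCl₂, for example. A similar change will mean that the effect is not specific to magnesium.

**Comparison.** We will calculate donor ratios twice, first in a shared buffer and then with each donor at its own optimum. Every ratio will be reported with its magnesium concentrations. The zero point will be called "no added magnesium", since microsomes can retain some metal.

**Decision rule.** We will omit the supplement where product falls, include it where product rises, and treat it as unimportant over this range where the curve is flat. If the two comparisons rank the donors differently, we will report the preference as dependent on the buffer.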